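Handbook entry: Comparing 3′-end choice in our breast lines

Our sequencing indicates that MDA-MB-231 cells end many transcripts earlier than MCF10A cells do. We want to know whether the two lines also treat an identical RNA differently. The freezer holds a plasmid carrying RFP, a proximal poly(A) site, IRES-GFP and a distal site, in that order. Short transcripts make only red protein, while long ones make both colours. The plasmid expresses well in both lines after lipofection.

Integrate the reporter with piggyBac before comparing the lines. Transient transfection can hide a real difference between them, even when the plasmid responds correctly to site strength and inhibitors.

1. Choose a weak proximal site and a strong distal one. Most transcripts stop at even a weak first site, and extra spacing reduces GFP further.
2. Put the cassette under a doxycycline-inducible promoter between piggyBac repeats, supplying rtTA and a selection marker. Make a matching control without the proximal site, because lines can translate the two colours differently.
3. Co-transfect with transposase to establish three independent polyclonal pools per construct per line. Pools average over insertion positions.
4. Select and passage for about two weeks so that the signal comes from genomic copies. Free plasmid is gone when an unselected culture given no transposase stops fluorescing upon induction.
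5. Induce both lines together and run flow cytometry at about 48 hours, after confirming a stable ratio in a 24–72 hour pilot.
6. Take median log2(RFP/GFP) among RFP-positive cells and subtract that line's control value. Higher scores mean more proximal cleavage. Count pools as replicates, since they were made independently.
7. Check the direction against endogenous isoform ratios. Include intronic sites, which may separate lines more clearly than 3′UTR sites do.
8. For optional support, titrate JTE-607 from 0.1 to 10 µM. The score should fall more steeply in the line with greater processing activity.

Why integration helps is untested. Cleavage is coupled to transcription, so chromatin, elongation rate or copy number could contribute, and using less plasmid is not an established substitute. The evidence is narrow and supplies no correction factor for transient data, so always complete step 7.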